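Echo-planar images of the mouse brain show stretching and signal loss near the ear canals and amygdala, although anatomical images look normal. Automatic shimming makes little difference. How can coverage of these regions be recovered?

Your best bet is a shorter echo train and thinner slices, combined with a local shim and distortion correction. Air in the ear canals and middle ear creates field gradients too steep for automatic shimming to remove. Spin-echo anatomical scans largely resist them, whereas EPI suffers both stretching, which can be corrected afterward, and dropout, which must be prevented during acquisition.

I would make these changes in order:

- Reduce dropout with 0.3 to 0.5 mm slices and a shorter echo time, around 12 to 15 ms at 7 T or 10 to 12 ms at 9.4 T for gradient-echo BOLD. Both cost some sensitivity elsewhere.
- Reduce stretching with a bandwidth around 250 to 300 kHz and fewer phase-encoding lines, using a smaller field of view with saturation bands. Twofold parallel imaging helps if you have an array. Two segments also work, but add motion ghosting.
- Shim to second order from a field map, using a volume that includes the amygdala but excludes the air spaces and skull.
- Collect a few volumes with reversed phase encoding, preferably as a spin-echo pair, and correct with FSL topup. Keep the shim unchanged, and adapt the human-scale defaults to mouse dimensions.

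To see what is recoverable, run matched gradient-echo and spin-echo EPI in one mouse, each with both phase-encoding polarities. Distortion reverses with polarity, while signal that returns with spin echo was lost to dephasing. If the ventral brain is also dim on anatomical scans, surface coil falloff is contributing, and a coil with deeper coverage will help.

If dropout persists, use spin-echo EPI, accepting lower BOLD sensitivity, or RARE if you can tolerate slower imaging. Filling the ear canals with a perfluorinated oil such as Fomblin can help, although it leaves the middle ear air and affects hearing.

Judge the result on a temporal signal-to-noise map of the amygdala, because a corrected image can look convincing while containing little usable signal.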